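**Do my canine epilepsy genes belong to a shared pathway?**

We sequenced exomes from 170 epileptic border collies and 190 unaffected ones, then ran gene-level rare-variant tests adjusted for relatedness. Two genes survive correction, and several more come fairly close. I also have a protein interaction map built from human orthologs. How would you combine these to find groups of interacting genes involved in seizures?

**Best answer:** Use HotNet2, heating only a shortlist. Take mapped genes with Benjamini–Hochberg q < 0.5. You will probably have fewer than 20, in which case use your top 20 mapped genes, significant or not. Score those as −log p and everything else as zero.

HotNet2 essentially picks connected genes from whatever you nominate. Your two hits alone may not even run, while nominating 50 or 100 can make over half the output spurious. Cutting at a bend in the local false discovery rate curve is erratic. Support comes from simulations, so check by rerunning everything with labels shuffled in a way that respects relatedness.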